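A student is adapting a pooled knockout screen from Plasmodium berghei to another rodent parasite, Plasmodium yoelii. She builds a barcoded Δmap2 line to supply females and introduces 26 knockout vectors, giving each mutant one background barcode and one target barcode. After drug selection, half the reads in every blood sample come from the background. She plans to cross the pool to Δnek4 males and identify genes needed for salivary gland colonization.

Question 1. Do the blood counts show that her female line is suitable?

No. They fit the two-barcode design, but fertilization has not happened yet, and the background mutation may carry a cost afterward. In P. berghei crosses to Δnek4, Δmap2 looks equally steady in blood, yet its share drops below half and fluctuates widely in oocysts and gland sporozoites.

Question 2. What should she do before scaling up?

She should pilot the cross, preferably with Δhap2, and divide background reads by background plus target reads in each blood, midgut and gland replicate. A line whose mosquito values fall, or scatter well beyond its blood values, should be replaced. The evidence favoring Δhap2 is slim and comes from P. berghei, so her own pilot must decide.

Question 3. Could she just discard the background reads?

Leaving them out of target frequencies is correct, since a shrinking background would otherwise raise every target. However, this cannot remove interactions between the two knockouts, and ignoring those reads altogether throws away her test of the line.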